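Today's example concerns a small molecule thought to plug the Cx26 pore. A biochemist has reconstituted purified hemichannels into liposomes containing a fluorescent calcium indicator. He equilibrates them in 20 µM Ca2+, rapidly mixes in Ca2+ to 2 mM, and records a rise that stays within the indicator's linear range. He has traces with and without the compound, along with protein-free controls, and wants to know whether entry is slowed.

In keratinocytes, the integrated response to restored Ca2+ comes mainly from a delayed wave, possibly released from internal stores. With those cells, you choose the starting Ca2+ to keep that wave, and 20 µM may be too little. Here, however, we have lipid, purified protein and indicator. There is no cellular amplifier for deprivation to disable, and the rise reports entry itself. So he can proceed with the traces he has. He should measure initial rates, subtract the protein-free leak, and see whether the compound lowers the remaining rate.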